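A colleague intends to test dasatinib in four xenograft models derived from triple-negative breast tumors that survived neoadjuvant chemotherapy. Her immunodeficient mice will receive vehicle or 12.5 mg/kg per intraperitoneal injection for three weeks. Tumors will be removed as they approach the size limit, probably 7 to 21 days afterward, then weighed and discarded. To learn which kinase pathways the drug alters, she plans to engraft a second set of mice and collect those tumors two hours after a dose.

The main change this plan needs is to freeze the first set of tumors. Discarding them assumes that a short-lived drug leaves nothing to measure. In these models, however, Src family kinases, their substrates, DDR1 and ephrin receptors remain less phosphorylated than in controls across her whole collection window. Tumors that resume growing under treatment show this as well, so they belong in the analysis, and the decrease should not be presented as evidence of efficacy.

She should flash-freeze three to five tumors per group in each model, noting size and days off treatment. After isobaric labeling, she can enrich peptides by phosphotyrosine antibody and metal affinity, normalize to the channel medians of the immunoprecipitation supernatant, and compare each site with the same model's vehicle mean, controlling the false discovery rate.

The reason for the persistence is unsettled, so her report should call it reduced phosphorylation without asserting ongoing inhibition. My recommendation is to approve the growth experiment with tissue banking added, and defer the second engraftment until those profiles have been read.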